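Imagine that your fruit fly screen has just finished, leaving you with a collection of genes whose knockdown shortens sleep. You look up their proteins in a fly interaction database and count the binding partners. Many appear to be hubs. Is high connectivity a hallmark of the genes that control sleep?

A random comparison cannot tell you. Your hits may favor signaling or multitasking proteins, which can be well connected whatever their role in sleep. Even a perfectly systematic map preserves that biology.

Give your hits a fair opponent: equally many other genes doing the same jobs. Each gene holds several jobs, so separate quotas would overshoot. Instead, tally annotations in a random set, square and add the discrepancies from your hits' tallies, and keep exchanging genes whenever that total drops. Build a thousand such sets, then ask how often their connectivity reaches yours.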